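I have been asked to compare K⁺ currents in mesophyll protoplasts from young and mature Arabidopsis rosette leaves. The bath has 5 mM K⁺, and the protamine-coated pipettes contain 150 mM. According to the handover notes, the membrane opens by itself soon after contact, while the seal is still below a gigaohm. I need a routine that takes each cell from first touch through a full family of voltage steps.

Leaf protoplasts that open before sealing often develop a growing inward current at negative holding potentials, until they are lost. My usual −70 mV is therefore risky. I will set the command to 0 mV before contact and wait for the current to decline and stabilize, usually within ten minutes. After checking input resistance and access with small steps, I will record, returning to 0 mV for 20–30 seconds between sweeps. K⁺ channels will stay open, which I accept. This advice comes from one laboratory, so I will track survival myself.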